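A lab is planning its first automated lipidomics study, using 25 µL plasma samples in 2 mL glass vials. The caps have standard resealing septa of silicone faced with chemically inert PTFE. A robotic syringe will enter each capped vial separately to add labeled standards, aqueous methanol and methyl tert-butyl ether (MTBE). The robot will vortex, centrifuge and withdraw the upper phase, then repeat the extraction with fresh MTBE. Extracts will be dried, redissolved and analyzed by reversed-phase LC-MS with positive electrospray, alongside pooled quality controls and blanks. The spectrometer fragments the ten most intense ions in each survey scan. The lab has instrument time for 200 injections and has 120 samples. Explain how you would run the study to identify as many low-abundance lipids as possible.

Identifying a faint lipid requires a fragment spectrum, so the scarce resource is a place among the ten most intense ions. What might take those places?

Abundant phosphatidylcholines and triglycerides will, but dynamic exclusion and repeated pool injections can work past them. Plasticizers seem less likely with glass vials. Evaporation through punctured caps could alter volumes, but the labeled standards go in first and should correct for modest losses.

Those punctures matter in another way, though. The cap is inert only while its PTFE face is intact. This robot pierces it for standards, methanol and MTBE, then vortexes, withdraws and repeats. The silicone reseals, but the PTFE does not, so ether gets repeated access to exposed silicone and any crumbs the needle pushes in. I know that ethers swell silicone and extract siloxane oligomers, which are retained on reversed phase and ionize well in positive mode. Drying would concentrate the larger ones, giving a ladder of ions about 74 Da apart across much of the lipid range.

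Would the blanks rescue this? They would let me remove those features afterward, but could not recover fragment scans spent on them. The pools could look beautifully reproducible while sharing the contamination. An exclusion list would help with selection, but would leave any ion suppression. I think substantial leaching is likely, although I cannot predict its severity, and it is cheap to avoid before committing plasma.

I will therefore use silicone-free closures, such as PTFE-only septa, replacing the pierced caps before vortexing because they do not reseal. Before the study, I will spend about twelve injections comparing these with the original caps, taking blanks and pooled plasma through the entire robotic sequence and counting siloxane fragment scans and identified lipids. If the originals prove clean, they can stay.

Then I will run the 120 samples in random order, with about 30 injections for conditioning, quality controls and blanks. About 24 more will go to pooled extract, excluding previously fragmented ions each round so that selection reaches progressively fainter lipids. That leaves fourteen for reruns.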